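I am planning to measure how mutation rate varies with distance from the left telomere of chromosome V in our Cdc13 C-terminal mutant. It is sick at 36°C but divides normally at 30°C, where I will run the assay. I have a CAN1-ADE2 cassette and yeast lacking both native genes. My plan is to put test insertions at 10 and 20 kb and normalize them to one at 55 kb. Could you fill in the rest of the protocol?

Move your reference to about 110 kb, keep 55 kb as a test site, and add one near 75 kb. Normal division does not confine resection to the tip. Some cells can expose mutation-prone single strands beyond 70 kb, so your proposed baseline could itself be up about fourfold, shrinking every ratio accordingly. The effect should end around 90 kb, but that has been mapped for only one allele, so include wild type at every position.

1. Score Ddc1 foci at 30°C to check for uncapping.
2. Start from 23°C stocks, grow twelve or more cultures per construct at 30°C, and incubate canavanine plates at 23°C. Add cultures at 75 kb, where you may see only a doubling.
3. Use low adenine. At sites distal to the last essential gene, count white colonies as mutations and red ones as arm losses.
4. Calculate rates from μ = f/ln(Nμ), where f is mutant frequency and N is cells per culture. Compare medians using 95% confidence intervals.
5. Repeat the elevated sites without REV3, which should abolish an excess caused by single-strand exposure.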